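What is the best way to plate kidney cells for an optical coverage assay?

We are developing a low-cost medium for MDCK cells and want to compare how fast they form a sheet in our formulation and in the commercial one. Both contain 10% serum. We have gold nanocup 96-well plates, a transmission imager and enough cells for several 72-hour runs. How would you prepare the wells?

Most people seed lightly on bare gold and trust serum to handle adhesion. That can waste signal, because sparse, poorly spread cells put little material within sensing range. Try 50 µL of sterile polyethyleneimine (100 µg/mL, two hours, 37°C), followed by two sterile water washes, since the free polymer harms cells. Add 20,000 cells per well, as half that tends to read sparsely. For Caco-2, this coat favours attachment and signal more than bare gold, collagen IV or poly-L-lysine does. Experience elsewhere is inconsistent, so compare surfaces and densities with MDCK first.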